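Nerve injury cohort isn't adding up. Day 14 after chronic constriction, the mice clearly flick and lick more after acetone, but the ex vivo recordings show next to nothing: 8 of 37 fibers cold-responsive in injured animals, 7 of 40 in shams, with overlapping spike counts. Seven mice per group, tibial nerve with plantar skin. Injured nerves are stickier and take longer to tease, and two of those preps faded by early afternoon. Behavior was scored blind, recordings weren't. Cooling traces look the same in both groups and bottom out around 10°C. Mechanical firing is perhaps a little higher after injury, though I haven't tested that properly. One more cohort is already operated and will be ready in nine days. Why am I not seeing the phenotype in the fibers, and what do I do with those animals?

Most likely, the phenotype arises somewhere your preparation doesn't sample. Cold allodynia can reflect spinal amplification of normal input, or changes at the injury site or ganglion. Your result is also inconclusive: 22% versus 18% is compatible with a doubling of cold-responsive fibers.

Next comes selection. Mechanical searching misses mechanically insensitive cold fibers, and difficult teasing may favor healthy survivors. Sparse, strong responders can be missed even when mechanosensitive, since a class absent from 37 units could still make up about 8% of fibers. Whether injury changes such a class is uncertain. Rundown is less likely, but check by comparing early with late units and dropping the two faded preps. Also check where the acetone lands, since it can spread into sural or saphenous territory.

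I wouldn't repeat the same experiment. Confirm the behavior on day 14, then, if your approval covers it, apply standardized paw cooling and perfuse 90 to 120 minutes later for dorsal horn Fos, including shams and unstimulated injured controls. Keep the ganglia, and pilot the staining now. Extra cold-evoked Fos would confirm enhanced spinal activation, though not its origin.

If in vivo ganglion imaging already runs nearby and can label these mice in time, choose that instead, since it tests peripheral recruitment directly. Otherwise, if you need fiber data, record blind, search electrically, tease well distal to the ligatures and fix the recording window. To catch sparse responders, hold the bath at 33 to 35°C and also pass a small ice cube just above the corium, with equal effort in both groups. Report those separately, per filament tested, because ice favors strong responders. Meanwhile, analyze your mechanical responses by mouse, because a real increase would show that the preparation preserves some sensitization.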